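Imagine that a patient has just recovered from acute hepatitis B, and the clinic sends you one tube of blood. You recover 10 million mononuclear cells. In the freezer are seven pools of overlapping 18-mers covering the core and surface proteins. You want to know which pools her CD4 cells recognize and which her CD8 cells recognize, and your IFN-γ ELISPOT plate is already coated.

Most people would divide the cells, deplete each half, and bin the beads. But there are working T cells in that bin. CD8 cells on beads make about as many spots as a CD4-depleted preparation, even with no antigen-presenting cells added.

So rock the entire sample with anti-CD8 Dynabeads, five to ten per expected CD8 cell, for 20 minutes at 4°C. What sticks to the magnet, washed twice, is your CD8 assay. What stays free, cleared once more, is your CD4 assay. Give each 2 ml of medium, plate 100 µl per well, and you have twenty wells apiece instead of ten.

Now remember that the subsets are not interchangeable. CD8 cells need plenty of an 18-mer, so use 3.3 µg/ml of each. CD4 cells get 0.33 µg/ml and stay off the beads. Break either CD4 rule and you may see only a third of the response. That figure is thinly supported, so try the separation and both doses on known responders first. After 24 hours, count spots per 500,000 starting cells.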